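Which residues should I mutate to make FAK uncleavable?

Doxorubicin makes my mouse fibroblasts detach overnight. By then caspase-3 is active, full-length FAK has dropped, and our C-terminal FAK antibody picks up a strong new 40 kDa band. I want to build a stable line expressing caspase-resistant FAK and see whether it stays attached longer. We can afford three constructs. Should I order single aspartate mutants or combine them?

Hold the order until you know that the band requires FAK. DNA damage can induce FRNK, a 40 kDa protein made from an internal promoter in the same gene, while FAK disappears independently. Your antibody would show that as apparent cleavage, even with caspases active, and endogenous FRNK would appear whichever mutant you expressed.

Give doxorubicin to fibroblasts with an upstream FAK exon disrupted, checking that full-length protein is absent and FRNK's transcription unit is intact. If the band still appears, it is made separately, and gives you no reason to mutate aspartates.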